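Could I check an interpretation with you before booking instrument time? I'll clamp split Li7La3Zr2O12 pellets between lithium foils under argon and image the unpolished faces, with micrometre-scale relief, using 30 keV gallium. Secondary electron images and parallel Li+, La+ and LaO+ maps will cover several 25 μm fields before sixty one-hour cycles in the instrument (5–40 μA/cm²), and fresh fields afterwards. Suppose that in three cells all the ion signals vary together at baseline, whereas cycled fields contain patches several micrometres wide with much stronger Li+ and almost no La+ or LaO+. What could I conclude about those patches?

The obvious reading is that lithium-rich material has appeared during cycling and covers or displaces the garnet. What might undo that is the rough surface, since slopes and shadows change ion yields, and you're comparing different fields before and after. Could you simply have landed on more awkward terrain?

Relief should mostly move the signals up or down together, though, and your baseline shows it doing exactly that on these faces. A hollow that hid La+ and LaO+ would hardly make Li+ much stronger. The maps are collected in parallel, so beam drift can't separate them either, and fresh fields carry no damage from earlier imaging. With several fields in each of three cells, it is also unlikely that you just missed existing patches at baseline. Li+/La+ ratio maps laid over the electron images should show the distinction clearly.

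So the compositional reading holds. These are real lithium-rich, lanthanum-poor deposits that developed over the cycling run, consistent with plated lithium, although Li+ alone doesn't specify their chemical form. I'd book the time.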